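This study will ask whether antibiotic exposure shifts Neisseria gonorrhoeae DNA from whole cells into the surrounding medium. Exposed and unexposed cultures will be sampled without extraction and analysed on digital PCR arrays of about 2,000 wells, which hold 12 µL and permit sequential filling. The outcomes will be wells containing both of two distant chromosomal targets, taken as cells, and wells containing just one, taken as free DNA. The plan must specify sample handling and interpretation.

Samples will enter the array before the reagents do. PCR reagents themselves lyse gonococci, so conventional premixing, however brisk, risks producing the same shift that we would attribute to the antibiotic.

The unexposed culture will be diluted to roughly 100 CFU/µL in fresh Graver-Wade medium, with exposed cultures diluted identically. Each array will receive 2.5 µL of suspension, followed by 8 µL of mix (5 µL of 2x master mix, with primers, probes, BSA, Tween-20 and extra polymerase). Oil will follow immediately, and cycling will include an initial 10 minutes at 95°C.

Double and single positives will be compared between arms, with supernatant (1,000 × g, 15 minutes) representing free DNA. Traces of free DNA occur without antibiotics, so the unexposed arm will define the baseline.

This order yields cell counts that fit the input, though rapid premixing may perform comparably. Any switch to premixing will require equal-input replicates of a split culture showing neither fewer double positives nor more single positives. Otherwise, both arms will be loaded cells-first throughout.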